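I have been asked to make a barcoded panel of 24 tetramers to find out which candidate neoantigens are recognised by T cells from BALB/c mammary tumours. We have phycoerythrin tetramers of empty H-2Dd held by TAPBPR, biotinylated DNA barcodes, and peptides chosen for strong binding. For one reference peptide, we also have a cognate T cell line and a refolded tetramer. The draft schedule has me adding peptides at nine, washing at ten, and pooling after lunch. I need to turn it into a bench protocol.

The hour between nine and ten has to become a night. TAPBPR holds the groove open and weakens peptide binding, so even my strong binders will load slowly onto H-2Dd. After an hour, chaperone would still be attached, and washing cannot help because the filter passes only released TAPBPR. I would need roughly two and a half times more tetramer for half-maximal staining. Leftover TAPBPR could also swap peptides within the pool, separating them from their barcodes.

1. I will add each peptide to its own tube at a tenfold molar excess over MHC monomer and incubate overnight at 4 °C. I cannot assume that extra peptide or warmth will replace that time.
2. I will attach the barcodes, then block free streptavidin sites with a tenfold molar excess of biotin for one hour at room temperature.
3. I will wash each specificity separately with about 1,000 volumes of PBS on a 100 kDa spin filter.
4. I will run the retained material on SDS-PAGE beside a no-peptide control. Heavy chain, β2-microglobulin, streptavidin and phycoerythrin should remain, but the TAPBPR band at roughly 45–50 kDa must disappear. If it persists, I will extend loading, check that the peptide binds, and wash again.
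5. I will pool only TAPBPR-free preparations and keep them at 4 °C for up to three weeks.
6. I will titrate the reference preparation on our line beside refolded and irrelevant-peptide tetramers, since one saturating dose can hide incomplete loading. Even after overnight loading, its EC50 may be two to three times the refolded value, but it should stain well at 1 µg/mL.

H-2Dd can also bind TAPBPR while carrying peptide. If that obstructs the panel, I will consider the α3 mutation M228T and validate its staining first. The timing evidence comes from just one peptide, so my penalties may differ, and every preparation gets its own gel lane.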